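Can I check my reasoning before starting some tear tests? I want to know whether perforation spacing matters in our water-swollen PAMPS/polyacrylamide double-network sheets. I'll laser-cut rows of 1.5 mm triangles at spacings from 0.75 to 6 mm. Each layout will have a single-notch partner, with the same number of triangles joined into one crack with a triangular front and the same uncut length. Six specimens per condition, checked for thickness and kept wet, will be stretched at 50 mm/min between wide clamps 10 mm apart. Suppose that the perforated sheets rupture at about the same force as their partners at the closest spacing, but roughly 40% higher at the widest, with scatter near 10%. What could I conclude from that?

The comparison depends on the single notch being a fair baseline, so it is reasonable to ask whether its triangular front concentrates stress unusually. It may give a somewhat different absolute force from a razor slit. However, the perforations have the same laser-cut corners, and double-network gels yield and blunt their crack tips before rupture, which reduces sensitivity to the initial tip shape. The same front also serves at every spacing. To create your trend, it would have to impose almost no penalty in one pairing and a large one in another, and there is no good reason to expect that.

The difference is also well beyond the noise. With 10% scatter and six specimens per condition, the standard error of each comparison is roughly 6%, so a 40% gain is convincing, although a small gain at the closest spacing could be missed. Matching uncut length and checking thickness rule out simply having more gel to carry the load.

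Mechanically, closely spaced cuts probably have overlapping stress fields and damage zones, allowing them to link up like one crack. Widely spaced cuts leave bridges that bear load and dissipate energy more independently.

You could conclude that spacing matters in these sheets under your test conditions: perforations 0.75 mm apart weaken the gel about as much as one continuous notch, whereas at 6 mm it withstands roughly 40% more force than its matched partner.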